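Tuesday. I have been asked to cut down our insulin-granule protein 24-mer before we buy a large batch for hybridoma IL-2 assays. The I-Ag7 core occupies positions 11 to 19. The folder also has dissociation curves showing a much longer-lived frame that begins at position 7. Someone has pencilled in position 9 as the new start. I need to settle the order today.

I'll start at 7, keeping four native residues before my core. That leaves the other frame intact, but slow dissociation doesn't prove competition. Residues 7 and 8 could be giving my own register severalfold more potency, which glycines would only partly recover. The evidence for this default is narrow, so I'll buy small amounts first: starts at 7, 8 and 9, plus glycines at 7 and 8, all with the parent's C-terminus and end chemistry. Anything shorter must repeatedly match the parent's EC50 and maximum in side-by-side titrations.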